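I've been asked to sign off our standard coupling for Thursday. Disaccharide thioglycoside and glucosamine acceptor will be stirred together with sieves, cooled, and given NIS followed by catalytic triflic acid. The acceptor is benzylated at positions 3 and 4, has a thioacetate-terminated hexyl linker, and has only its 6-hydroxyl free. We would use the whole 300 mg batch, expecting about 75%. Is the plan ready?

Coupling at the wrong position would normally be the first concern, but there is only one hydroxyl available.

What bothers me is applying a standard recipe to a substrate whose accessory group resembles the recipe's target. Such groups get overlooked because they have no job until later. The reagent still encounters them, and a selectivity that nobody has checked ends up deciding the yield.

Our accessory is the thioacetate, and the iodinating promoter is chosen precisely for its appetite for sulfur. The 75% could be wildly optimistic, with the entire batch at stake.

I won't sign it as written. A thioester on the acceptor can reduce a premixed glycosylation to almost nothing, probably by reacting with the promoter. Swapping in p-TolSCl/AgOTf while still premixing fails too. What can recover about 70% is consuming the promoter before the acceptor goes in. That rests on few substrates, so Thursday becomes a small trial run.

The revised sheet will start with donor alone in dichloromethane at −78 °C, followed by AgOTf (3 equivalents) and p-TolSCl (1.0 equivalent). It will require a TLC free of donor before the acceptor (0.9 equivalent) is added. We'll then warm to −20 °C over an hour and quench with diisopropylethylamine once the acceptor has gone. I'll release the remaining stock after seeing a useful isolated yield, the right mass and the S-acetyl singlet near 2.3 ppm.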